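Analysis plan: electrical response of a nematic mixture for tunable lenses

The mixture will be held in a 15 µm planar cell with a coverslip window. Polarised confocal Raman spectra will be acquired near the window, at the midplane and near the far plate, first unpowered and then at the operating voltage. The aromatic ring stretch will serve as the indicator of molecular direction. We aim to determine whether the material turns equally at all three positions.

The primary outcome will be R = (S_off/N_off)/(S_on/N_on), where S is the ring stretch area and N is the area of a polarisation-insensitive band of the mixture in the same spectrum. Polarisation will lie along the rubbing direction.

S_off/S_on alone is unsuitable because reorientation alters the refractive index and hence the focus. The collected signal changes unequally with depth, which can mimic unequal anchoring.

We will select N by rotating the polarisation on a uniformly aligned, untwisted cell and requiring it to remain constant while S oscillates. The 625 cm⁻¹ band used for 5CB is only a candidate. Evidence for this correction comes from one material and cell design, so we will report our own optical factor, N_off/N_on, at each position.

Comparisons will include uncertainty from both bands, and only differences persisting in R will count as unequal reorientation. Field-off S/N will describe initial order. Agreement between powered spectra at 0° and 90° will test alignment along the viewing axis.

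If no band qualifies, we will state that raw ratios cannot settle the question. Equal R values will not exclude anchored layers thinner than our resolution.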